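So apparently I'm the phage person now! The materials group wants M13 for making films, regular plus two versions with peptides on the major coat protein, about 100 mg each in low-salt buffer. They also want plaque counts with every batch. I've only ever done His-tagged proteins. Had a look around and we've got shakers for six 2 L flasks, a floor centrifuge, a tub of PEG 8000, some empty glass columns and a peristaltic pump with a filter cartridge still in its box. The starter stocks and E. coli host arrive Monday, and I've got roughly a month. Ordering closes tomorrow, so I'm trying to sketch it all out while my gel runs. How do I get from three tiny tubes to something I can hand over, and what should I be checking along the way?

Grow each in shake flasks, PEG-precipitate twice, then dialyze. Budget on 20 to 50 mg/L, possibly much less for the variants.

1. Order 2xYT, agar, NaCl, Tris, host antibiotic, filter tips, 0.45 µm bottle filters and dialysis tubing.
2. In week one, plaque each stock on your host (it must carry F), amplify single plaques, sequence the inserts and measure pilot yields.
3. In weeks two and three, grow six 500 mL cultures per run. Infect at OD600 0.3 to 0.5 with about one phage per cell and shake overnight at 37 °C.
4. Spin twice at 8,000 × g for 20 minutes. Bring the supernatant to 4% PEG and 0.5 M NaCl, chill overnight and pellet at 12,000 × g for 30 minutes.
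5. Resuspend in Tris-buffered saline, clarify, filter and precipitate again, then dialyze into their buffer.
6. Titer and resequence each batch. Concentration in mg/mL is roughly (A269 minus A320)/3.84.

Keep week four for repeats. Grow one strain at a time, regular M13 last, and bleach equipment between runs, because it outgrows the variants. Test low salt on an aliquot first, since variants can clump.

Check that cartridge's label today. If it's a 100 kDa tangential flow module, washing with six to ten buffer volumes can replace dialysis and better remove PEG, which can affect films.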